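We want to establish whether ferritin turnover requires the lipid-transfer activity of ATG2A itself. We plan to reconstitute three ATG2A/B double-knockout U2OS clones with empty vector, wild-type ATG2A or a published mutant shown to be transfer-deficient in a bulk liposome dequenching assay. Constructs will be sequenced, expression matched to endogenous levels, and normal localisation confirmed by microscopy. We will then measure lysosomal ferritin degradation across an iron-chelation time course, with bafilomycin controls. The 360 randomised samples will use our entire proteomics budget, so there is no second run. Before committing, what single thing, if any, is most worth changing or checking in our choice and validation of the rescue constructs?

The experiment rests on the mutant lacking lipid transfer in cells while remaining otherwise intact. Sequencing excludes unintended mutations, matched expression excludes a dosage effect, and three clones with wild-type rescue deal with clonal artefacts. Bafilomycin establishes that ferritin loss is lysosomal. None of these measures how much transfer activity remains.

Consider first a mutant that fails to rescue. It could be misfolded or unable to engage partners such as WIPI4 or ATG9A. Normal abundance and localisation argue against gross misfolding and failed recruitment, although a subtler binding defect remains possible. Could such a defect also be why the mutant was called transfer-deficient? To give a dequenching signal, ATG2A has to hold two membranes together and pass lipid between them. A protein that bridges poorly would score low even with a working groove. Normal localisation does not exclude this, since one attached end could put the protein in the right place while the other fails to capture its membrane. Failed rescue could then mean that ferritin turnover needs ATG2A as a tether, and all three clones would agree without separating that from transfer.

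Residual activity would cloud a successful rescue, but endogenous expression and the time course offer some protection there. Nothing planned addresses tethering, and the stated validation does not say whether this mutant retains it.

The main risk is attributing a tethering defect to lipid transfer. Before committing the budget, compare purified mutant and wild type in a direct liposome-tethering assay, with the lipids used for the transfer assay and a protein titration so that saturation cannot hide a weakness. Proceed if tethering is preserved, and otherwise choose a transfer mutant that passes this test.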